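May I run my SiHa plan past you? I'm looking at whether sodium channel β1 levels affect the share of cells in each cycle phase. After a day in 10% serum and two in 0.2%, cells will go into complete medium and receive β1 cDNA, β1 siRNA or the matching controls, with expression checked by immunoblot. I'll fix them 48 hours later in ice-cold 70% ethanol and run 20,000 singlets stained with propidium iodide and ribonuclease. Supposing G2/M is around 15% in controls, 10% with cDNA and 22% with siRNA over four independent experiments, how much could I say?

My first thought is whether 0.2% serum will really arrest SiHa, since HPV16 E7 weakens the Rb checkpoint and many cells may keep cycling. Would that change your reading? It would if you were timing a synchronised wave through S phase, but you're comparing phase shares two days after release, when much of any synchrony would have faded anyway. Every arm also comes from the same starting population, so incomplete arrest wouldn't itself push cDNA one way and siRNA the other. I'm comfortable with that step.

With 20,000 singlets, counting error is roughly a quarter of a percentage point, far below shifts of five and seven points, so your statistics should rest on the four experiments. Propidium iodide gives you proportions, without separating G2 from mitosis or measuring how fast cells divide.

If the shifts are consistent across experiments and the blots confirm expression, you can say that β1 levels affect cycle distribution in SiHa under these conditions: overexpression lowers the G2/M share by about a third, and knockdown raises it by nearly half.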